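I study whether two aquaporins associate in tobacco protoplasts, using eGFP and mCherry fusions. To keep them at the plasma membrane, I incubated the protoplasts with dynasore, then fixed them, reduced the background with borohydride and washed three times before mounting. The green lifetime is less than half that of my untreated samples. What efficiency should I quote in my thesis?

Any figure quoted now could credit your aquaporins with dynasore's own fast-decaying fluorescence, which can survive borohydride and washing. Even a treated donor-only reference is unreliable, because expression changes the drug's photon share.

This is poorly characterised in plants, so mount drug and vehicle blanks: no cells, untransformed protoplasts and donor-only protoplasts. Look for diffuse green and red signal before subtracting background, and for shortened donor-only lifetimes. Increased acceptor anisotropy under polarised donor excitation also suggests an artefact. If drug light dominates, write "unmeasurable" and block uptake genetically.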